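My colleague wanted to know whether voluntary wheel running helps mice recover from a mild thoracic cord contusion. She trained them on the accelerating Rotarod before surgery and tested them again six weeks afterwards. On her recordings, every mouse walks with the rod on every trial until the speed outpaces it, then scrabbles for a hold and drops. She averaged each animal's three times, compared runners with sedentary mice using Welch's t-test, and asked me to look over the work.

Her analysis is appropriate. Rod times become misleading when injured animals decline to hold on and are scored as though they could not, which inflates the scatter and shrinks group differences. Her recordings show every mouse working until it fell, so there are no refusals to separate out. Each time is a real measure of performance, and averaging within animals correctly makes the mouse the unit of comparison. I told her to keep all trials, plot the individual means, and report the group difference with its 95% confidence interval as planned.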